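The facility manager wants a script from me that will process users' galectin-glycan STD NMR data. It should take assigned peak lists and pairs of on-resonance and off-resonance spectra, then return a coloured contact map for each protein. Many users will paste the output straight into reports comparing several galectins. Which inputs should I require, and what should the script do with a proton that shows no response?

I mustn't default to zero. Galectin-4 broadens the internal galactose of linker-bearing lacto-N-neotetraose until its STD is unmeasurable, and automatic scaling would display that as no contact. Other pairs need checking individually.

I'll require unfiltered proton spectra of each glycan alone and at the STD ratio, matched for buffer, temperature and field. The script will overlay them for review. Marked selective broadening will block that protein's percentages. A workable output then flags broadened protons as probably involved, alongside clear STD. Missing responses will print as "unresolved" unless the peak stays sharp.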